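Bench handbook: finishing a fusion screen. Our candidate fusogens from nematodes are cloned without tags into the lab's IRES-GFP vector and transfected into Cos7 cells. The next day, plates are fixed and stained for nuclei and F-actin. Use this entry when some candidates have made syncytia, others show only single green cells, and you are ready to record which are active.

1. Leave the negatives unscored. A downstream IRES-GFP can hide a weak fusogen, even an untagged one. GFP is translated independently, so green cells do not prove adequate candidate expression.
2. Reclone each ORF untagged and alone on its transcript, in one backbone. Do this before adding tags, which can also suppress fusion.
3. Transfect alongside empty vector and a known fusogen to show background and permissiveness. Put GFP in parallel wells.
4. Call activity from these plasmids. Evidence for the cassette effect is limited, so check it by scoring the originals at matched times.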